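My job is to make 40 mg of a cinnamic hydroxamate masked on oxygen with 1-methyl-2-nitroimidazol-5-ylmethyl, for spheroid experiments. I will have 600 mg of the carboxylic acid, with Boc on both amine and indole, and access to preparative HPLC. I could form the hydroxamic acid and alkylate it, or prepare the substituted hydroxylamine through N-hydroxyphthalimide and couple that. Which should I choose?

Most people would object that alkylation will land on nitrogen, but with the amine and indole both protected, this kind of substrate gives the O-alkyl product in good yield.

What matters more is what each route requires me to have in hand halfway through. A scheme can guarantee the right connectivity and still depend on an intermediate that doesn't keep. That weakness is invisible on paper, particularly when close analogues behave well, and the guarantee is worthless if the material is gone before the bond forms.

The second route has this flaw. Benzyl and nitrobenzyl hydroxylamines couple well, but the nitroimidazolyl one is unstable. I couldn't have deduced that, and with neither rate nor mechanism established, I have no grounds to trust an ice bath. I would be spending steps and acid for little return.

So I'll alkylate. The acid gets 1.5 equivalents of carbonyldiimidazole in dry THF for an hour, then 2 equivalents of hydroxylamine hydrochloride for 18 hours. I'll deprotonate the isolated hydroxamic acid with 1.05 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes, in small, unheated batches because of the runaway risk. Then I'll add 1.05 equivalents of the chloromethyl nitroimidazole, treating it as a potent alkylator, and stir for 18 hours at room temperature. I expect 70–85%, and will confirm the oxygen linkage by carbon NMR before removing the Boc groups.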